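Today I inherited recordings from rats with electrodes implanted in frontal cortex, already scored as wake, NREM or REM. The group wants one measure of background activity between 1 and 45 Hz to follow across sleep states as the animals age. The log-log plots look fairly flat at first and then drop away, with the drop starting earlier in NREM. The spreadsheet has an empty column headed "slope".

The drop starts earlier in NREM, which means the knee of the spectrum is moving. That alone would steepen a fitted line, because more of the range lies on the descent. I could fill that column with convincing differences while the underlying exponent never changed.

I will compute Welch spectra and fit log10 P(f) = b − log10(k + f^χ) alongside the peaks, taking care that REM theta is treated as a peak. The measure I will propose is knee frequency, k^(1/χ).

In human intracranial sleep data, that is where the stage effect appears. The exponent stays about level across N2, N3 and REM, following neither broadband nor 30–45 Hz slope rankings. The evidence is exploratory and may not hold in rats, so I must check it here.

I will refit with k = 0 and compare BIC within each state, since spurious peaks can give either model an excellent R². After flagging knees outside 1–45 Hz, I will tabulate knee frequency and both exponents. If the line steepens while the knee falls and χ holds, I will call it a knee shift.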